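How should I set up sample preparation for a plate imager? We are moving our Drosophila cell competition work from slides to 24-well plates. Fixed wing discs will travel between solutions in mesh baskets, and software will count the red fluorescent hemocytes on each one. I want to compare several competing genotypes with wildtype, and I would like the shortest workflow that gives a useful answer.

Settle the basket washes first, because they can decide which cells the imager sees. Unwashed discs give very variable counts. Three or four gentle washes remove most wildtype hemocytes and leave more on competing discs, probably through tighter attachment. Keep going and the competing discs lose theirs as well.

Start by fixing both groups together in 4% paraformaldehyde and 0.05 M EGTA in PBS for 30 minutes at room temperature. Wash in PBS with 0.1% Tween-20 for 10 minutes per well, lowering and lifting the baskets slowly.

This effect varies from lab to lab, so devote one plate to checking it. Image each group after zero, four and ten gentle washes, plus four vigorous ones. If the competing-to-wildtype ratio climbs with gentle washing, repeat on fresh discs to confirm unequal retention. If only rough handling erases the gap, force is implicated.

Then lock in one fixation time, wash number and agitation setting. Include unwashed wells in every run and report both counts, describing the washed ones as retained cells, which do not directly measure recruitment.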